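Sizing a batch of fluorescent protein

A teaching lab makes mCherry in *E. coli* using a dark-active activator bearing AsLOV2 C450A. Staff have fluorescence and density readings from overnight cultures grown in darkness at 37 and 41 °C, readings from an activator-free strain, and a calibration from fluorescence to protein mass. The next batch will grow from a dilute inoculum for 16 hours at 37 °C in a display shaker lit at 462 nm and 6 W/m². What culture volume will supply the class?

The volume depends on how active the hybrid is while the protein accumulates, so we derive that first.

1. Blank-corrected fluorescence F is proportional to cell density times reporter per cell. Define y = F/OD, and call its dark values y37 and y41.

2. Nearly all the harvested cells form during incubation, so y reflects the activator's state over those hours. Using y37 assumes that C450A stays active under the display lamp.

3. Test that assumption against the exposure. Dose is irradiance times duration, so 6 W/m² × 57,600 s gives about 350 kJ/m². This is enough to switch C450A hybrids off, even with shaking. The mutation prevents the flavin adduct, but prolonged light can still produce lit-like behavior, probably by photoreduction. This step affects the answer most.

4. Estimate the lit output. Heat also produces an off state, so calculate R = y37/y41 and provisionally take ylit ≈ y37/R. Repression of roughly tenfold or more is a reasonable expectation, although heat and light need not act equally.

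5. Convert output to mass. Let b be the activator-free value of y, k the protein concentration per fluorescence unit, and N the harvest OD. Volume V yields a mass above background of M = kNV(y − b).

6. Rearrange to obtain V = M/[kN(y − b)]. At equal density, Vlit/Vdark = (y37 − b)/(ylit − b). The illuminated batch could therefore need ten times the volume, and far more if its output approaches background.

7. Choose the practical solution, which is to shield the flasks while preserving aeration and calculate V using y37.

If the cultures must remain visible, measure ylit in the intended flask first, since the evidence covers few constructs and the dose threshold is unknown. Confirm that the liquid stays at 37 °C and that an insert-free activator remains productive under the lamp.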